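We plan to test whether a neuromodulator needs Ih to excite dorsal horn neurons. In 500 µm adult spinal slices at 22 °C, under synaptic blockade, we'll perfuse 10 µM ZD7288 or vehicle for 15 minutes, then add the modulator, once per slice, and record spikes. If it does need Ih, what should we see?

Desensitization is the familiar concern, but one application per slice removes any carryover between trials.

Look instead at the waiting period, which comes from preparations that respond faster. Whatever is merely behind schedule then seems not to respond at all. Bacteria that survive near an antibiotic disk can be missed in this way, because plates are read overnight and their colonies need nearly two days.

Your neurons will still have Ih at 15 minutes, probably in part because the blocker penetrates slowly. The excitation may therefore persist even if your hypothesis is right, and you would wrongly dismiss the current.

Near-total block can take 70–90 minutes in such thick, cool tissue. Give ZD7288 90 minutes, measure firing in the last five, and only then add the modulator, keeping the blocker present and the vehicle runs equally long. Ideally, set that interval by tracking the loss of Ih under voltage clamp at your own recording depth, temperature and flow.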